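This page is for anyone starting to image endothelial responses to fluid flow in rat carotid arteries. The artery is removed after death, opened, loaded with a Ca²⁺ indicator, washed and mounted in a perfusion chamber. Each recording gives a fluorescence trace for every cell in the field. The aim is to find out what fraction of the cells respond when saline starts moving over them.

1. Euthanise with rising CO₂ under your approved protocol. Some pentobarbital formulations (Pentoject, though not Euthatal) can almost abolish flow responses, even after washing.
2. If you need a barbiturate, first compare that exact product's flow responses with CO₂ in a few rats. The evidence is limited, and generic name and dose do not predict the outcome.
3. Record brand and batch, because any product change requires rechecking.
4. Test agonist-free flow at 2–2.5 dyn/cm², expecting nearly all cells to respond. Test 100 nM acetylcholine separately, since suppressed tissue still passes this viability check.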